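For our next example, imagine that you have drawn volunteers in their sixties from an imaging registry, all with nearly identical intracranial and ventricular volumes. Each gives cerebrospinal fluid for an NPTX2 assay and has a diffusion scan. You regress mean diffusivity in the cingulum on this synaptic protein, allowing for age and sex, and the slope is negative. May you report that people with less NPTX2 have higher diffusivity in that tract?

A hasty dismissal of this slope as dilution would be a mistake. That worry belongs to samples whose ventricles differ in size, where larger ones may both lower protein concentrations and raise measured diffusivity by contaminating voxels. There you would refit each protein with ventricular volume adjusted for head size. But remember whom we recruited. Their ventricles and heads are practically the same size, and something that does not vary cannot explain differences between people. So keep your model, give the slope with its confidence interval, and report a cross-sectional association.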